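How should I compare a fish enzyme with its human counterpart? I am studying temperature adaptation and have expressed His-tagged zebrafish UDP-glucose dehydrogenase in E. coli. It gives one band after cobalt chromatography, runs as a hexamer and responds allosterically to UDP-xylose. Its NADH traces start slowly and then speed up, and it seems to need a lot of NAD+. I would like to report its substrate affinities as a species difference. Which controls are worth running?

Most people would add gel filtration and fit the late, linear part of each trace. That can leave the real problem untouched. The human enzyme made in E. coli carries UDP-4-keto-xylose, a host metabolite that stabilizes the inactive hexamer and survives high salt, dialysis and gel filtration. It causes a lag and inflates apparent Km values, so it could masquerade as a species difference.

Evidence for similar ligands in other allosteric homologs is preliminary, so test your protein first.

1. Scan imidazole-free enzyme at about 7 mg/mL. Boil that aliquot for one minute, cool it, centrifuge it and scan the supernatant.
2. With absorbances normalized to 1 cm, divide supernatant A262 by 9,820 to get molar nucleotide. Divide the original A280 minus the supernatant A280 by your protein's extinction coefficient to get molar subunits. The human value is 50,600.
3. If the ratio shows appreciable occupancy, confirm that a small sample keeps its activity after exposure to pH 9.2.
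4. Load a fresh column. Wash to baseline three times with 50 mM Na/K phosphate, pH 7.8, containing first 300 mM NaCl and 5 mM imidazole, then 1 M NaCl, then 10% glycerol.
5. Strip with **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the 260 nm peak has passed. Twenty column volumes is a starting guess. Omit glycerol, which complexes borate and lowers the pH.
6. Elute with 300 mM imidazole in the phosphate buffer, dialyze and repeat the boiling test. Extend the borate wash if the ratio is not near zero.

Finally, follow 340 nm with 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. Stripped human enzyme shows no lag, but regains one after five minutes with 1 µM UDP-xylose. See whether yours does likewise, and strip the human comparator too before comparing constants.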